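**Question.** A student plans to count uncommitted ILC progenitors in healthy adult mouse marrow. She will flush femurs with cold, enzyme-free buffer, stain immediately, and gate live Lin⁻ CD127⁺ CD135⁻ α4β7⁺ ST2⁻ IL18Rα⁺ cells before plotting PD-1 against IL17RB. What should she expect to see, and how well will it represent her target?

**Model answer.** Damage to surface markers during tissue digestion is no concern, because she uses no enzymes.

She does apply a fixed threshold before identifying her cells, which causes undercounting wherever a real subset falls beneath it. Models of the nucleus suffer in this way when a frequency cutoff removes the rare DNA contacts that position chromosomes. In marrow, the vulnerable cells are late ILC2-committed precursors, which remain IL18Rα⁺ but lower α4β7 as they gain IL17RB. Counting those PD-1⁻ IL17RB⁺ cells requires leaving α4β7 ungated.

Her targets precede that decline. Uncommitted progenitors in adult marrow are α4β7-high, so the conventional gate suits them. She should see a PD-1⁺ IL17RB⁻ population that represents them well, perhaps some double-positive cells, and very few PD-1⁻ IL17RB⁺ cells. She should keep the α4β7 gate and report the PD-1⁺ IL17RB⁻ count.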